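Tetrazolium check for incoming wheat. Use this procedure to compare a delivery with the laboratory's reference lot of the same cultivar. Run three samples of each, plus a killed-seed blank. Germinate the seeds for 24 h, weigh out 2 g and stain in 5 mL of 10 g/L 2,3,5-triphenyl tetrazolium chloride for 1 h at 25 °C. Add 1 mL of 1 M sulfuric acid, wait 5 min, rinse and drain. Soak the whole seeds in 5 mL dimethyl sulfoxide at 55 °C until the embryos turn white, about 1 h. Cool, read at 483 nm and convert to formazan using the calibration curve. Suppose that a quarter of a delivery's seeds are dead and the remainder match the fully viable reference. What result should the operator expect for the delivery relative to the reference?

The one warm step is the extraction at 55 °C, which raises the question of whether heat could destroy formazan and make a delivery look less viable. By that stage the colour has already been made. Staining takes place at 25 °C, and the acid stops the reaction, so heat damage to the seed enzymes is irrelevant. Triphenyl formazan is stable enough for about an hour in dimethyl sulfoxide at this temperature. Moreover, the delivery and reference are extracted alike, so a small fractional loss would cancel in their ratio. If both lost 5%, for example, readings of 75 and 100 would become about 71 and 95, leaving the comparison unchanged. The warming simply helps draw the dye out of the embryos, and their turning white marks the end of extraction.

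The operator should expect the delivery to give about 75% of the reference's formazan per gram, after subtracting the killed-seed blank from both. Living embryos reduce the colourless salt to red formazan through their dehydrogenases, whereas dead ones contribute essentially nothing above the blank. Dead seeds still take up water and make up roughly their share of the 2 g, so each sample contains about three quarters as much active tissue. If the reference has a blank-corrected absorbance of 0.60, the delivery should read about 0.45.

Individual samples will scatter around that value. A 2 g portion holds only roughly 30 to 40 imbibed seeds, so chance alone shifts the live fraction by about seven percentage points per sample, or about four for the mean of three.

Convert each reading to formazan per gram, average the three samples from each lot and divide the delivery mean by the reference mean. Report the expected result as roughly 75% of reference activity, consistent with one seed in four being dead.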